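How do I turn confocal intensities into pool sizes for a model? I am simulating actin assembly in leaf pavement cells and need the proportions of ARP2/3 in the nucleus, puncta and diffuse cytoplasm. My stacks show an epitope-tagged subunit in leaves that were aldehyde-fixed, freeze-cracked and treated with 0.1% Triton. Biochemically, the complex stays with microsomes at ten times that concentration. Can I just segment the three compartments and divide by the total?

Those ratios could describe only what survived staining. Insolubility in microsomes does not stop ARP2/3 from leaving aldehyde-fixed cells, and normalization cannot restore it. Start new leaves in PIPES/EGTA/magnesium buffer with 0.05% Triton and 400 µM fresh MBS, an amine-to-thiol crosslinker, for 20 minutes at room temperature. Follow with an hour in that buffer and detergent containing 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Your Triton step can stay, and saponin alone is unproven. Retention remains unquantified, so compare against MBS-free samples and treat your pool sizes as provisional.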